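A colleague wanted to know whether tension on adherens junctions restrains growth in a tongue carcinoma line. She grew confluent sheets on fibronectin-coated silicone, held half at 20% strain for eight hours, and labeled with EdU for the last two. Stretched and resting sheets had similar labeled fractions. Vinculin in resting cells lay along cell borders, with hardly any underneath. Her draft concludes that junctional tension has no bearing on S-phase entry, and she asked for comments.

The conclusion is premature. The membrane pulls on cells through their matrix attachments, which can activate focal adhesion kinase (FAK) even when focal adhesions are barely visible. FAK encourages proliferation and could have canceled a junctional brake.

She should repeat the experiment with stretched and resting pairs under vehicle, FAK inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA. PF-573228, initially at 10 µM, should go into both chambers of each treated pair two hours before stretching and stay until fixation. Basal staining for FAK phospho-Tyr925 will show whether stretch raises the signal and the drug prevents that rise.

For each pair, she should divide the stretched EdU fraction by the resting one, then compare log ratios over at least four independent experiments. A hidden brake predicts a ratio near one with vehicle, below one with inhibitor, and near one again when α-catenin is also depleted. Knockdown without the drug might have no effect to abolish.

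Evidence for this masking is narrow and labs disagree, so she should confirm the direction in her line and block FAK a second way.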